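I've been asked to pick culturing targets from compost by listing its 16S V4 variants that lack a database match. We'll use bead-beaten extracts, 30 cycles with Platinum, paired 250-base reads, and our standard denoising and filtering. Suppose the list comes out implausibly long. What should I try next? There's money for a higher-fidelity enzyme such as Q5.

I would be buying on a number that describes one kind of mistake, without knowing which kind fills my list. A tool can excel at its rated task and still be poor at another, and the mistakes that reach the final table are those the software can't recognise.

Here the rating covers wrong bases, which denoising already cuts about tenfold. But unfinished strands can also prime on related templates, making chimeras, and callers miss many of these. A hybrid of two compost organisms could look like just the novelty I'm after, and we'd try to culture something that doesn't exist.

Fidelity doesn't predict chimera rate. Q5 may improve on Platinum, yet at 30 cycles I should still expect roughly 8% chimeras, against 1% with the less accurate AccuPrime. Those figures rest on one laboratory's conditions, so I'll run all three, plus KAPA HiFi, on a mock community and compost extracts at 30 and 25 cycles. I'll flag mock reads at least three bases closer to a two-parent chimera than to any reference, then choose on that percentage, denoised errors and usable yield.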